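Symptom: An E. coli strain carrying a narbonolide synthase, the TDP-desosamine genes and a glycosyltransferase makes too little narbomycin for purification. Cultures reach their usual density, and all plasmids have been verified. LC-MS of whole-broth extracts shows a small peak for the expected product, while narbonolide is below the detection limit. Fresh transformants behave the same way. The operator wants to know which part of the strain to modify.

Most people first boost the synthase, assuming that complete conversion proves sugar is plentiful. However, sugar genes can depress polyketide output without leaving aglycone behind. Grow a matched strain lacking them, then divide the producer's molar glycoside plus aglycone by that control's molar aglycone. If the ratio is far below one, inactivate rmlC, wecDE and vioAB where present, because they drain the sugar precursor. Keep rmlA and rmlB. Tenfold gains are possible, but the evidence is narrow, so confirm against the parent in triplicate. A ratio near one favours synthase work.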